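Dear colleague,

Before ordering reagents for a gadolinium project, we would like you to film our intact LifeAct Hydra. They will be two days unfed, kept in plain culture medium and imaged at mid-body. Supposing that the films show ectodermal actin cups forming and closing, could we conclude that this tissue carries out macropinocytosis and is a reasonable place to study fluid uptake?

Reply:

You would be inferring a function from a visible sign, which misleads when a treatment uncouples the two. An additive can steady the light scattering of a thawed protein, for instance, while rescuing almost none of it. Similarly, 50 µM gadolinium chloride gives intact Hydra many more cups without detectably more dextran-filled vesicles, so enrichment by that drug promises no extra cargo.

These films, though, will be made in plain medium. Cups in untreated Hydra ectoderm are known to engulf dextran, and you are asking only whether the process occurs there.

So yes, that would be a sound reading. Send the animals as planned, and we will record LifeAct often enough to follow each cup through its roughly two-minute life. If cups form and close, go ahead with that region.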